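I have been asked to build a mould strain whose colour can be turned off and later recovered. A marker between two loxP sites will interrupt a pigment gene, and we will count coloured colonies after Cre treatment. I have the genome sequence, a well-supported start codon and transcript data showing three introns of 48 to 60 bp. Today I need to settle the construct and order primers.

What matters is the allele left afterwards, since the cassette should abolish colour from either an intron or the leader. Cre leaves 34 bp plus cloning remnants. In introns this small, that can weaken gene function despite intact splice signals, so I would miss pale excisants. I will insert about 7 bp before the start codon, deleting nothing and ensuring that the scar adds no start codon. Support for this is thin and reports vary, so I will compare colour timing and depth in PCR-confirmed excisants with wild type before counting.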